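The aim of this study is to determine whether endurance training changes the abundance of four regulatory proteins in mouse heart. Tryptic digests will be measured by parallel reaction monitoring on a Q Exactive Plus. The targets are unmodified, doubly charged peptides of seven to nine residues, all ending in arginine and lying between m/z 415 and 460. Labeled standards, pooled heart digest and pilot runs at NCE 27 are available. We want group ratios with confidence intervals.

Collision energy (CE) will be fixed before study samples are acquired, because weak fragments would make the ratios imprecise. The conversion CE ≈ NCE × (m/z ÷ 500) × 0.9 places the pilot setting at 20-22. Targets like ours usually give most signal at 10-12, probably because they cleave readily and further energy destroys useful ions. A search around the pilot setting would miss that region.

1. We will inject standards at direct CE 10, the instrument minimum, and increase by 2 per injection until each signal has clearly fallen. The expected range derives from few peptides on one instrument, so any target still improving will be followed upward.
2. We will plot areas for approximately ten leading fragments per peptide, singly and summed. An interior peak will not be required. Curves that only decline will be reported as having their maximum at the instrument limit, with the true optimum possibly lower.
3. Any evaluation of NCE will use its own series, since converted values may not behave equivalently. Direct CE will be our first choice.
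4. We will examine fragments in pooled heart digest, where intense ions may suffer interference. Each peptide will receive a clean quantifier, and CE will be reselected from that ion's curve while preserving enough qualifier signal to check ion ratios.
5. The selected settings and NCE 27 will each be run in triplicate, and the better setting will be retained for each peptide.
6. All hearts will then be measured in randomized order, using the same energy for each native peptide and its labeled standard. We will compare log-transformed native-to-standard area ratios between groups, treating each mouse as one replicate, and back-transform the differences and confidence limits to obtain the training effects.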